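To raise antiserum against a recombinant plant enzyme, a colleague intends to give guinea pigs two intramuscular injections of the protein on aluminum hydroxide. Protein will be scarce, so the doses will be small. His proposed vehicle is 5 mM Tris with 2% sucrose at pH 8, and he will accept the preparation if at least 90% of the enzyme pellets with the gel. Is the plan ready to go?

His vehicle contains no NaCl. In mice, alum-adsorbed influenza hemagglutinin stem protein raises less antibody in that vehicle than with 140 mM NaCl added, and both versions would pass his 90% test. An enzyme in guinea pigs may suffer the same loss, and the precaution costs little at this stage. He should include a preparation with 140 mM NaCl after all components are mixed, keeping antigen, aluminum, Tris and pH the same. He should then compare serum IgG and use the stronger preparation for further immunizations.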